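Even with the ultraviolet laser off, the inhibitor trans-Ned 19 can light up a flow cytometer's green channel. Treated cells with no fluorescent reporter then cross a threshold set on untreated ones, and the drug seems to have switched on a gene.

I also read about estimating dipicolinic acid by boiling bacterial spores and measuring the liquid's ultraviolet absorbance against buffer. Mutants with almost none can look normal, because something unidentified absorbs there too. Both times, the target gets credit for a substance missing from the control.

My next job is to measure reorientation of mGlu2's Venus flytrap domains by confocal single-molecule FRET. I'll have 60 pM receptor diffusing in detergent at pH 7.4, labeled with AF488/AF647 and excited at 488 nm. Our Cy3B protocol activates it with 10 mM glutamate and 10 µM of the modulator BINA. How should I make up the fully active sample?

I'd be putting an abundant additive under a new laser, and the detector will count anything it emits. BINA corresponds to the inhibitor, and plain buffer would mislead me as it does the spore workers. BINA does raise background at 488 nm, probably by fluorescing, though the evidence is qualitative and from one setup. I could lose bursts, and extra donor-channel counts would lower apparent FRET.

Matched controls alone won't rescue me, since subtraction can't restore a burst I never detected. So I'll use 1 µM BINA with the 10 mM glutamate, which should keep bursts distinct and still reorient the domains fully. I'll record protein-free blanks with and without BINA at working power, subtract background channel by channel, and check on the Cy3B reorientation sensor that 1 and 10 µM give the same active fraction.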